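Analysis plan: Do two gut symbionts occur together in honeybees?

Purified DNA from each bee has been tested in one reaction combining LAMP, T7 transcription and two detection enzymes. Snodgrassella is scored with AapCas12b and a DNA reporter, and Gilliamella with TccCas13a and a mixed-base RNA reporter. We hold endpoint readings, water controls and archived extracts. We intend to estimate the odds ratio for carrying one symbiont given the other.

Modeling will wait until we have compared RNA-channel fluorescence between complete reactions given abundant Snodgrassella target alone and those given water. Once activated, AapCas12b may digest mixed-base RNA, manufacturing an association that water controls cannot expose. Reports of this conflict, so we will check locally.

If the channel remains at background, existing calls will stand. Otherwise, we will reassay Gilliamella using HheCas13a and poly(U), which AapCas12b leaves intact, after verifying usable one-pot signal and repeating the single-target check. TccCas13a will then serve only as an internal control, and only the new calls will enter the odds ratio.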